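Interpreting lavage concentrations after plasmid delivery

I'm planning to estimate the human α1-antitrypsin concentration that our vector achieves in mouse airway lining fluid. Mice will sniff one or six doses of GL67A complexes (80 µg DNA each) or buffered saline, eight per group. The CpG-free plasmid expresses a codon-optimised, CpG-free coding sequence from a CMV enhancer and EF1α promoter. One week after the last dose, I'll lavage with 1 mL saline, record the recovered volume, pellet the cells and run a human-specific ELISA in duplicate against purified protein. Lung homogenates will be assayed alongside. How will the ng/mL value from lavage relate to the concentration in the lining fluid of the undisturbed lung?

A mouse lung holds very little lining fluid, roughly 10–40 µL across airways and alveoli. Washing with 1 mL therefore dilutes its contents by roughly 25- to 100-fold. Recording the recovered volume lets you calculate the nanograms collected, but it doesn't reveal the dilution, because nearly all of that volume is your saline.

You might wonder whether removing every CpG has reduced expression. The protein sequence is unchanged, the codons are optimised, and CpG removal generally reduces inflammation and helps expression persist. Even if recoding cost some output, it would lower the lining fluid and lavage concentrations in proportion, leaving their relationship intact.

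To estimate the dilution in each mouse, measure urea in the lavage and in plasma taken at the same time. Urea equilibrates between plasma and lining fluid, so plasma urea divided by lavage urea gives the dilution factor. Keep the wash brief and consistent, because extra urea diffuses in while the saline dwells and makes the corrected concentration too low. The result will be an average over the airway and alveolar surfaces reached.

The lavage value will thus be far below the concentration in the undisturbed lung, by roughly one to two orders of magnitude. Multiply it by the urea ratio to estimate the original: for example, 2 ng/mL with a ratio of 50 corresponds to about 100 ng/mL in lining fluid.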